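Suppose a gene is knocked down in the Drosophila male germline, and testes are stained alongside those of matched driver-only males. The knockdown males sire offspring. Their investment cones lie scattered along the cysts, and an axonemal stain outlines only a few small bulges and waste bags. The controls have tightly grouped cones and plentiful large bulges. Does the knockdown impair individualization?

Start with how the images arise. Cones advance together, wrapping each spermatid in membrane and sweeping cytoplasm into a bulge that ends as a waste bag. Staining shows this machinery but does not resolve the finished membranes.

It follows that normal-looking machinery leaves the outcome unverified, which is why a claim of normality requires electron microscopy. Here, however, the cones are scattered and the bulges depleted relative to the control, so the disruption is already visible. Offspring do not contradict it, because fertile males can carry many failed cysts. Report impaired individualization from the light microscopy.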